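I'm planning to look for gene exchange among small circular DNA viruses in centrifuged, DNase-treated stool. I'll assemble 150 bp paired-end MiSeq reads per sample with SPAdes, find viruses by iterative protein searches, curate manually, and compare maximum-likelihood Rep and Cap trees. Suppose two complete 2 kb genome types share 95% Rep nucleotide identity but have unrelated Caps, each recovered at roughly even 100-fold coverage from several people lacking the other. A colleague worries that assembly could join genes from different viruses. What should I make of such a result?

Your colleague's mechanism is real when similar viruses share a sample. At 95% identity, two Rep genes differ about once every 20 bases on average, leaving some identical stretches long enough to merge in an assembly graph. SPAdes could then connect a Rep to the wrong Cap. However, you assemble each sample separately, and each type comes from people lacking the other, so the alternative partner isn't there to be joined.

An unnoticed third virus could supply a partner, but it would need to contribute its Cap at about 100-fold coverage while the rest of its genome escaped notice. The same false joins would also have to recur in several people, with the two sources at matching abundance each time. Even coverage across complete 2 kb genomes makes that very unlikely. Your existing reads can confirm it, since reads and pairs should span both Rep–Cap boundaries without piles of clipped alignments.

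The other alternative is that Cap simply evolves faster than Rep. It often does, but erasing recognisable protein similarity while Rep changes at only 5% of its nucleotides, synonymous sites included, would require an implausibly large difference in rates.

I would read your result as good evidence of natural gene exchange, with closely related Reps having become paired with Caps of different ancestry. Look for a sharp drop in similarity between the genomes to locate the approximate breakpoints, and place each Cap in a tree with its own homologues, since unrelated proteins cannot be meaningfully aligned. The pair alone won't tell you which arrangement is ancestral, or in what host the exchange happened, but assembly error is a poor explanation for it.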